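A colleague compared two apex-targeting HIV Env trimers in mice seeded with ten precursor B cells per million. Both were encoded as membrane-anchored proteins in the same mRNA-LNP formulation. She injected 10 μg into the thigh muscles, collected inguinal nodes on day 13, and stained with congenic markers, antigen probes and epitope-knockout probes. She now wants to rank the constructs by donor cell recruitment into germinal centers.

A shared intramuscular route can mislead when one arm is soluble apex trimer in Sigma adjuvant, which may need intraperitoneal delivery to reveal its ability to prime rare cells. Here both arms are mRNA-LNP, a format that primes well from muscle, so that concern does not apply.

Her matched injections and draining node samples are appropriate, and no intraperitoneal group is needed. She should calculate donor cells as a percentage of germinal center B cells for each mouse, confirm specificity with her probes, and compare the constructs as planned.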